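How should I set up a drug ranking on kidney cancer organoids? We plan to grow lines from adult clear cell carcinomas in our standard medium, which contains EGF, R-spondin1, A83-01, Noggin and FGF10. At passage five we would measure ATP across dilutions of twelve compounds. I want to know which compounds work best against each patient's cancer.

Drop R-spondin1 and A83-01 from the first plating, but keep EGF. These cancers nearly always need EGF and form organoids without the other two, whereas normal kidney organoids grow less if either is missing. Your standard recipe risks favouring stray normal cells, whose ATP would enter your ranking.

At passage two or three, compare the level of a marker confirmed in the parent tumour, such as a VHL mutation, between culture and tissue. If it fades, first try restarting from purer tissue. If it holds, run your dilutions on that line.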